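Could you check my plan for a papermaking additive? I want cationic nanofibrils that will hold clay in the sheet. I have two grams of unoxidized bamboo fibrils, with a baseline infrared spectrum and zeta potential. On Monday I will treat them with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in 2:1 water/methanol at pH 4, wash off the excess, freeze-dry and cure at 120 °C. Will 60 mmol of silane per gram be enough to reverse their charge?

Your dose is ample, but move the reaction to pH 8. With washing ahead of curing, pH 4 can leave only traces, probably because the silane is still uncondensed when you rinse.

Give the silane two hours in water at pH 8, combine it with the fibrils in methanol, readjust the pH and stir unheated for 24 hours. Finish as planned, and expect some clumps. This is not established for every pulp, so verify that an ethanol-washed sample has a positive zeta potential while your starting bamboo remains negative.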